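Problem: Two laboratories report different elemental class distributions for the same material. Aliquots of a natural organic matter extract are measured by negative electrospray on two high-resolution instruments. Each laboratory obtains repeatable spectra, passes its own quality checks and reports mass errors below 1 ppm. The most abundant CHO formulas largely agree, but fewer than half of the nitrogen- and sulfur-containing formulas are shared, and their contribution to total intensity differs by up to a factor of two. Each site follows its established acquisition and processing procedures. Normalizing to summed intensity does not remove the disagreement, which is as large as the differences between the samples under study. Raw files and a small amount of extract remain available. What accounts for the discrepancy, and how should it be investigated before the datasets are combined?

The likeliest explanation is that the laboratories differ in effective detection limit and assignment rules. Nitrogen and sulfur formulas are mostly weak and more ambiguous, so they suffer first, and repeatability does not reveal such bias. Investigate in this order, which spares the extract:

- Test processing by running both raw datasets through one pipeline, with identical calibrants, mass range, element limits, isotope filtering and blank treatment. Whatever disagreement disappears came from processing.

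- Test sensitivity by plotting the shared fraction against intensity. If unshared formulas cluster near the noise, trim both datasets to the same dynamic range.

- Check resolution at close doublets, such as the 3.4 mDa split between C3 and SH4. If one instrument merges them, restrict the mass range. Also remove intense surfactant contaminants, which can inflate the sulfur class.

- Suspect ionization or transmission if strong, shared peaks still differ. Run the extract in triplicate at both sites with identical solvent and concentration, comparable ion loading, a blank and a reference such as Suwannee River fulvic acid. Summed-intensity normalization cannot remove compound-dependent response.

- If sulfur formulas still disagree, fragment a few, since even a symmetrical peak with one CHOS hit may hide unresolved P, Cl or F ions. Before filtering fragments by formula, match the measured mass differences against losses that include those elements. Matches recurring more often than decoy losses suggest a mixed or misassigned peak but do not prove it, so reassign with those elements and confirm by chlorine-37 partners or higher resolution.

Combine only formulas that both instruments detect reliably, and only once the remaining laboratory difference is well below the effect of interest, ideally verified on several shared study samples. Otherwise, analyze each dataset separately and compare trends, or measure everything on one instrument. Statistical correction cannot help if laboratory and sample group are fully confounded.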